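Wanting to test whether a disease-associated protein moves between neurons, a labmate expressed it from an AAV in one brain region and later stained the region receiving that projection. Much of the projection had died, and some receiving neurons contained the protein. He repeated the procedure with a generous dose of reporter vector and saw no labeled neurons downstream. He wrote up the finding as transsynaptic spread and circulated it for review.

The customary argument takes a confined reporter to mean a confined vector, but it assumes that healthy and dying axons hold vector equally well. Degenerating terminals may release particles that transduce their targets. That is a leading explanation here, and adding more reporter to an undamaged pathway does not test it.

He should put the reporter through the same injury by mixing its vector with the toxic dose. The comparison is reporter alone, with identical capsid, promoter, interval and particle total. He should also run toxic and subtoxic doses of the test vector, verifying damage through source neuron counts and a pathway-specific terminal marker.

Should reporter turn up downstream only after injury, the spread is nonspecific. Should sensitive staining find only the test protein despite injury, his interpretation is strengthened. Vector release has been inferred rather than directly shown, so he should also seek transgene RNA in target neurons and vector genomes in isolated ones.

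His present conclusion should be replaced with a statement that the experiment cannot tell which moved, the protein or the vector.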